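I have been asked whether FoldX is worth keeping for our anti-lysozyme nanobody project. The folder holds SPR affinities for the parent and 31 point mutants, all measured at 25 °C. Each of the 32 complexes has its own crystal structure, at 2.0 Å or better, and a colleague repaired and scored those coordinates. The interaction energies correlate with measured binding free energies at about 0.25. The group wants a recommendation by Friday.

My first thought is to ask where the coordinates came from. When mutants are modeled from a parent template, a weak correlation reflects the building program and the score together. Errors shared by all the models can survive minimization, repair and averaging, so I would rebuild with a second program before blaming FoldX.

Here, though, every mutant was scored on its own well-resolved crystal structure. No program had to predict how the interface adjusts to a substitution, and there is no builder to vary. I can read this as an ordinary test of the score.

I will check that the right chains were scored and that affinities were converted with ΔG = RT ln Kd, using molar units. Then I will inspect the scatter plot, bootstrap over variants for a 95% interval, and confirm that the affinities span much more than the SPR error. If those checks pass, I will recommend against relying on FoldX to rank this series, quoting the interval because 32 points leave considerable uncertainty.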